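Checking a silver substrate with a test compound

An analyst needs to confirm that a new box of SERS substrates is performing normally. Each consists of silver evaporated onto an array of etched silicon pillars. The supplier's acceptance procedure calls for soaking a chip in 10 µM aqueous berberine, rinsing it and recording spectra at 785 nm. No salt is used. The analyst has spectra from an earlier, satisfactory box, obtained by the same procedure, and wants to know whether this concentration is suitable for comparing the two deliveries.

The specified 10 µM is suitable, and the analyst should follow the procedure as written.

A dose this high causes trouble when berberine must itself aggregate a silver colloid. There, the concentration determines which clusters form, and 10 µM can give several times less signal than 1 µM. In the present case the silver is attached to silicon pillars. The enhancing structure is provided by the chip, and there are no suspended particles for berberine to aggregate or restabilise. Signal can therefore be expected to increase with coverage and level off as the surface fills, so a generous concentration is a sensible test.

Soak several chips for the prescribed time and rinse them identically. Using the earlier laser power, objective and acquisition time, collect spectra at several positions on each. Subtract the baseline, integrate the 1242-1308 cm⁻¹ band, and compare the mean and spread with those of the previous box. If the new chips fall clearly below the acceptance limit while the instrument's routine intensity check is normal, query the delivery.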